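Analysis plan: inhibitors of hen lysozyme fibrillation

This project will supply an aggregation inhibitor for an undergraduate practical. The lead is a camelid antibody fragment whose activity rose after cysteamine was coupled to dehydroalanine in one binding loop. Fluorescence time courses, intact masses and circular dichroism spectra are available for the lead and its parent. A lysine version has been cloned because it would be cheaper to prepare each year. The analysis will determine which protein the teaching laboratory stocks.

Thiol addition to dehydroalanine yields D and L epimers, whereas encoded lysine is exclusively L. Loop conformation may also differ despite correct masses and unchanged spectra. We will therefore attribute the improvement only to the chemical product, while recognizing that evidence about transfer is limited.

Parent, lead, lysine version and lysine version carried through the coupling procedure will share one dilution series. The processed mutant will show whether the procedure itself raises activity. The laboratory will stock the lead unless the lysine version gives a matching concentration response and slows the same aggregation steps.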